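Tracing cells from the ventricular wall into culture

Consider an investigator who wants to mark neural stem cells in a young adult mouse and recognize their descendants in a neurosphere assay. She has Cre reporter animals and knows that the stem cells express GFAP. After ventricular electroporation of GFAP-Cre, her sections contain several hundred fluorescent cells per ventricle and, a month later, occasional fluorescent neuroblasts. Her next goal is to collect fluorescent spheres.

The customary next step is to culture the electroporated tissue, but essentially all the resulting spheres will be unlabeled, even after an eight-week wait. Delivery from the ventricle favors the ependymal layer despite the GFAP promoter. The marked population makes a few neurons in vivo, yet produces only short-lived clusters of 5-10 cells in culture. She should instead give tamoxifen to GFAP-CreERT2 reporter mice, count spheres above a preset size, and passage positives. Since the supporting evidence is limited, piloting about three mice per method is a sensible check.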